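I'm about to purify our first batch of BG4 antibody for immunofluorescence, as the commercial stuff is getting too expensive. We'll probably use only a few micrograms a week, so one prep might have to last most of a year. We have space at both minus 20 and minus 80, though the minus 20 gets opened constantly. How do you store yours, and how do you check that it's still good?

I'd keep it at minus 80 in single-use aliquots, which should see you through the year. BG4 is an scFv and can aggregate with repeated thawing, so the busy minus 20 is a poor home for the main stock.

1. Exchange the purified protein promptly into PBS with 10% glycerol to remove the imidazole. Aim for roughly 0.2 to 0.5 mg/mL, as concentrating hard risks precipitation.
2. Spin for 10 minutes at about 16,000 g in the cold, measure the concentration and check for a main band around 30 to 35 kDa on a gel.
3. Snap-freeze 10 to 20 µL portions in low-binding tubes. If the prep is dilute, add BSA to 1 mg/mL after quantifying it to limit losses to the plastic.
4. Thaw each tube on ice, spin it, and keep it at 4 °C for up to a week without refreezing.

If weekly trips to the minus 80 are awkward, a month or two's supply in 50% glycerol will stay liquid at minus 20. Keep it in a cooler block at the back, and avoid frost-free freezers.

To check activity, set a baseline with the fresh prep and one thawed aliquot, then repeat every three months or whenever staining weakens. Run an ELISA dilution series against a biotinylated quadruplex such as MYC, annealed in 100 mM KCl, alongside a non-folding mutant, and detect with anti-FLAG. You want low-nanomolar binding with little signal on the mutant. Also stain a familiar cell line using fixed imaging settings. Nuclear foci should increase with pyridostatin and largely disappear with DNase or when BG4 is omitted.

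A reproducible severalfold shift in the ELISA curve means it's time for a new prep. If only the staining fades, check the fixative and detection antibodies first. Save some of your commercial BG4 now, because titrating the two side by side is the easiest way to find your working dilution.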